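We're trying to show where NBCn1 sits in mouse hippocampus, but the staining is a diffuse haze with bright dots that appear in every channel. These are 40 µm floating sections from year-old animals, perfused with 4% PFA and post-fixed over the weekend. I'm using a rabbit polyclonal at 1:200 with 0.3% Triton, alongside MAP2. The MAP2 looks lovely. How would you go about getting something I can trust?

The dots are almost certainly lipofuscin, which is abundant at a year and fluoresces in every channel. The haze is probably a mixture of overfixation and too much primary. MAP2 tolerates fixation well, so it says little about your NBCn1 epitope.

First, compare an unstained section, a secondary-only section and your full stain at identical settings. Anything in the unstained section is autofluorescence, extra signal with secondary alone calls for better blocking or a cross-adsorbed secondary, and the remainder comes from the primary.

On your existing tissue, try retrieval in 10 mM citrate, pH 6, at 80°C for 30 minutes, alongside untreated sections. Block in 5 to 10% normal serum and test the primary at 1:200, 1:500 and 1:1500 for 48 hours at 4°C with 0.1% Triton, washing generously. Put NBCn1 in far red, where background is lower. After staining, quench with TrueBlack, or 0.1% Sudan Black B in 70% ethanol for about ten minutes, and avoid detergent afterwards. Sudan Black can add far-red background, so check it on a blank section.

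If that fails, use a two- or three-month-old mouse and post-fix for only two to four hours. Lightly fixed fresh-frozen sections are the next option. Include choroid plexus, often already in your sections, as a positive control, where you should see basolateral labelling. Use thin confocal sections, because real membrane staining in neuropil can itself look hazy.

To trust the pattern, you need it to disappear in identically processed knockout tissue, so ask a lab with Slc4a7 knockouts for a fixed brain. Failing that, use local knockdown, or look for agreement with a second antibody against a different epitope, supported by RNAscope to identify the expressing cells. Check which splice variants each antibody recognises. Peptide block alone won't establish specificity.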